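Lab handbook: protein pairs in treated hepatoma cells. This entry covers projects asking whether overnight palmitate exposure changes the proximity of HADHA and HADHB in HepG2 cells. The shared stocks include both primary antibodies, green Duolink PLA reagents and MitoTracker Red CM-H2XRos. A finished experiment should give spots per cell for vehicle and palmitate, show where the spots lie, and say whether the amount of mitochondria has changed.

1. Seed two matched sets of coverslips per treatment. Preloading with CM-H2XRos can reduce PLA spot numbers, so one stained coverslip cannot be trusted for both count and location.
2. Leave the counting set and negative controls unstained. Dyeing every group equally is no safeguard, because palmitate may alter membrane potential and therefore uptake.
3. Load the second set live at 500 nM for 30 minutes. Enough spots should remain to show location.
4. Fix, permeabilize and run PLA on both sets together to keep them comparable.
5. Count only unstained cells. Project whole-cell stacks, apply one control-based threshold, and divide spots by nuclei.
6. Overlay stained cells in single planes, because projections can create false overlap.
7. Measure mitochondrial volume in the stained set, or area by immunofluorescence on extra coverslips if potential differs. If content changes, also report mean unstained counts divided by mean content.

Evidence for the loss is limited and does not cover other doses, dyes or detection reagents. Check those by comparing identically imaged stained and unstained coverslips in each treatment.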